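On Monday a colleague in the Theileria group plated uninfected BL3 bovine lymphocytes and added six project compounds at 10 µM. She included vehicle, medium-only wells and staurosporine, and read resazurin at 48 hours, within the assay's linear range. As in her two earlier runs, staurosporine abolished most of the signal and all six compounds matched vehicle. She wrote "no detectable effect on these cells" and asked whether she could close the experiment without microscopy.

Her conclusion holds, and she can close the experiment.

A flat viability result misleads when it comes from infected cells and is taken to mean that the parasite was unharmed. Theileria-transformed leukocytes can go on dividing for days with a much reduced parasite load, so a claim of that kind requires counting parasite nuclei. Her BL3 cells, however, are uninfected. There is no schizont whose loss could go unnoticed, and her statement concerns the very cells that produced the signal.

The ordinary analysis is sufficient. She should subtract the medium-only background, divide each treated value by the corrected vehicle mean, and report the average and spread across the three runs. Staurosporine shows that cell death was detectable, and working in the linear range means that saturation did not conceal a drop.

I would only add the conditions to her sentence, making it "no detectable loss of BL3 viability at 10 µM over 48 hours." The result can then go into the toxicity column of the project table.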